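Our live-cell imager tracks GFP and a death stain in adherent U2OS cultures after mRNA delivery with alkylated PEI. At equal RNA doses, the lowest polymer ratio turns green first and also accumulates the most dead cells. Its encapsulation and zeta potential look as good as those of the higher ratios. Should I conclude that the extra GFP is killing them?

Near-total encapsulation and a zeta potential above +40 mV can coexist with micron-sized aggregates when alkylated PEI is scarce. These probably settle onto cells, boosting expression and death together, so your traces cannot establish that GFP is responsible.

Size every preparation by light scattering at the age you normally dose it. If the lowest ratio is aggregated, remix the same amounts at pH 5.4 and image again, including buffer-only and polymer-only wells. Shrinkage with improved survival implicates aggregation, though pH may affect other things. A noncoding RNA control can address GFP itself.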